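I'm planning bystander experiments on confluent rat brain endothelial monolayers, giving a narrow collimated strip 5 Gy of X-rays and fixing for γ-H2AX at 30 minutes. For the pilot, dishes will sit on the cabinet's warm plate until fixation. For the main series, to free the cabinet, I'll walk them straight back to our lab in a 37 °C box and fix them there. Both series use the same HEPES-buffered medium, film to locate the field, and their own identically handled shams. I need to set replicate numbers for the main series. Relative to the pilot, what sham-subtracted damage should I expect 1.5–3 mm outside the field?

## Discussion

I start with what could produce γ-H2AX at 1.5 to 3 mm from the strip. Scattered X-rays could, but that dose is delivered before the dishes move and should be equal in both series. The warm box and HEPES make temperature and pH differences small, and the shams account for damage from handling alone.

The biological part needs a signal to travel there within 30 minutes. Gap junction relay should survive a walk, although I cannot assume it carries the effect across a hundred or so cells. Released factors are the other route. In still medium, a small molecule diffuses roughly one to two millimetres in half an hour, and a protein considerably less. The scoring band therefore lies around the reach of a local concentration gradient, perhaps extended by gentle convection over the warm plate.

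Carrying a dish sloshes the medium. Factors released early from a narrow strip would be diluted into the whole volume, probably lowering exposure nearby. Mixing could instead deliver a potent factor to more distant cells, but with so small a source I think dilution is the likelier result. Shams cannot correct for this, because they have no radiation-induced gradient to disturb. A flat result after transport could thus come from cells perfectly capable of a bystander response.

I expect less sham-subtracted damage in the main series than in the pilot, possibly little beyond the scatter contribution. My confidence is moderate on direction and low on size, so I would not use the stationary pilot to power a transported series. I would leave the main dishes undisturbed on the warm plate until fixation, accept the extra cabinet time, and then calculate replicates from the pilot's effect and its variation between dishes.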